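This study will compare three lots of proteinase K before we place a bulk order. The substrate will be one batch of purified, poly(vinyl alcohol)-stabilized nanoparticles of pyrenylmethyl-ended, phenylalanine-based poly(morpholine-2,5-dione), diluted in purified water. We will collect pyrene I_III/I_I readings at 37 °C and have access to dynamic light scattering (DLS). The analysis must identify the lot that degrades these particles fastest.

Rank the lots by the time at which I_III/I_I reaches its maximum, with earlier meaning faster. A fitted decay or a single endpoint would mislead, because the ratio starts near 0.6, climbs during digestion and then partly retreats.

The direction will be confirmed first. Triplicates with and without 2 mM NaOH will be read by fluorescence and DLS before and after 24 hours at 37 °C. Only treated samples should rise, by roughly 0.06 to 0.08, and lose count rate.

Each lot will then be added at about 167 µg/mL to fresh particles at about 6.5 µg/mL. We will excite at 339 nm and divide emission at 387 nm by that at 376 nm, sampling frequently at first and continuing past the maximum, which may take one to ten hours.

Peak times will not be reported as completion times, since about a third of the count rate remains then. They order polymers as DLS does, but ordering enzyme lots is an extension that we will check against count-rate loss.

If the control passes and both orders agree, we will buy the earliest-peaking lot. Otherwise, DLS will decide.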